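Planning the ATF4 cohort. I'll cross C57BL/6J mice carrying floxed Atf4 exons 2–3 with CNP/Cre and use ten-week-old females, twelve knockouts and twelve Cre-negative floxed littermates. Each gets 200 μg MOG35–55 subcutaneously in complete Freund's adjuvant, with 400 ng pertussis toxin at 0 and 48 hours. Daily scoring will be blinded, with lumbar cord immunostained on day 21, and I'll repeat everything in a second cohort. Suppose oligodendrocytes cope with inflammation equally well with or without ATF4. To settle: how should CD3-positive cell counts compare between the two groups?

The CD3 count begins with T cells primed in the draining lymph nodes, so the first question is whether the genotypes differ there. ATF4 supports the metabolism of activated T cells, and Cnp expression is not perfectly confined to myelinating glia. Deletion in lymphocytes could therefore weaken priming. However, it would have to affect a large share of the responding cells, since undeleted clones can expand in their place. CNP/Cre acts predominantly in oligodendrocytes and Schwann cells, and this is a strong immunisation, so minor immune recombination is unlikely to shift the count. PCR for the deleted allele in sorted splenic T cells would check this.

Primed cells then either remain in lymphoid tissue or cross into the cord, helped by the same pertussis toxin dose in both groups. Once inside, they are reactivated, proliferate, leave or die. Oligodendrocytes could influence this through injury and antigen release, but equal coping removes that difference. The usual CNP/Cre knock-in also costs one Cnp copy, which the controls retain. That would need to increase inflammation appreciably, whereas the heterozygous phenotype emerges mainly in old age and should be slight at ten weeks.

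Finally, staining misses cells that have already died, lie at other cord levels or are stripped away with the meninges. These losses should affect both genotypes alike.

CD3-positive counts should therefore be similar in knockouts and littermates in both cohorts. Both groups should show substantial meningeal, perivascular and white matter infiltrates on day 21, varying with individual disease severity rather than genotype.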